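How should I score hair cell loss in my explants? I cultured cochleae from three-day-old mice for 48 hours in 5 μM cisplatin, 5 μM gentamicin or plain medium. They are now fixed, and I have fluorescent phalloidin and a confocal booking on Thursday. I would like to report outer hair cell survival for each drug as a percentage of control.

Add a myosin VIIa antibody to show the cell bodies. Cisplatin can decapitate hair cells, leaving phalloidin-positive bundles with nothing beneath them, so surface counts overestimate survival. Step through individual confocal planes and count a bundle only when it has its own body. Survival is 100 × mean treated intact count / mean control intact count, over matched lengths.

Expect roughly 7% of cells to be decapitated by cisplatin and 2% by gentamicin, though these figures are thinly supported, so tally your own. Bundles would suffice for gentamicin alone, but your comparison needs the stricter rule in all three groups.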